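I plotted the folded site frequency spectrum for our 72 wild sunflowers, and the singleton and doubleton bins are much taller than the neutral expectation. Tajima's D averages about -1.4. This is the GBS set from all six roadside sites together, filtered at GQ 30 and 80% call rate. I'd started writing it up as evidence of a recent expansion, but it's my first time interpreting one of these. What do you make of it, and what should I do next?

I'd hold off on the expansion claim. Pooling six sites can itself produce this pattern, because alleles private to one site look rare in the combined sample. Genotyping error is the other main suspect, since GQ 30 still admits false heterozygotes, which turn invariant positions into singletons and doubletons. Expansion is plausible in roadside sunflowers, but you need to exclude these first.

Start with a PCA and kinship check, remove duplicates and close relatives, and recalculate the spectrum and D for each site. Compare those with equally sized random draws from the pooled set, since D depends on sample size. If D moves towards zero only within sites, pooling is contributing. Count singletons per plant too, as a few hybrids or misidentified plants can supply most of them.

Next, look at the reads in singleton heterozygotes. Real ones should centre near 50% alternate reads, while a peak at 10 to 20% suggests error. Try requiring depth of at least 10 and allele balance of 0.3 to 0.7, or use ANGSD if coverage is low. Some callers overcall heterozygotes even at the strictest GQ, so see whether D holds with a second caller. Use each one's whole filtered output, since keeping only shared SNPs hides the difference. Handle missing data by projecting down with easySFS, and avoid minor allele frequency filters, which distort the spectrum.

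If the excess survives, compare constant size, growth and structured models in dadi or fastsimcoal2, preferably using sites away from genes, since selection also lowers D. For now, write it up as an excess of rare variants.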